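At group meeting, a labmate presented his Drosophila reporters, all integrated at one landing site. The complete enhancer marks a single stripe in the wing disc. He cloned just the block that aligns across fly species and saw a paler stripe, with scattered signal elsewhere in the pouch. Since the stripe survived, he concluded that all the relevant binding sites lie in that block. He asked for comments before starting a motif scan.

The surviving stripe does not establish that the neighboring DNA can be changed freely. Alignments can miss functional edges, and compact enhancers can interleave activation with repression. His block may simply have broad activity that includes the stripe. Placed between altered flanks, it could produce nothing.

The essential addition is a set of full-length reporters with the upstream flank, the downstream flank or both swapped for sequence of identical length. Each needs a corresponding deletion. He should image them beside the complete enhancer and record stripe and off-stripe signal separately.

Should a swap abolish expression while its deletion does not, he should verify independent, marker-positive lines, repeat with different replacement DNA, and test native fragments of intermediate size. Those may be silent too, because activity need not track length. Such disagreement is possible, though its frequency is not established.

He can then reverse the block to test orientation dependence and split it to look for activating and dampening parts. Any interesting motif mutation should be rebuilt in the complete enhancer before he calls that motif necessary there.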